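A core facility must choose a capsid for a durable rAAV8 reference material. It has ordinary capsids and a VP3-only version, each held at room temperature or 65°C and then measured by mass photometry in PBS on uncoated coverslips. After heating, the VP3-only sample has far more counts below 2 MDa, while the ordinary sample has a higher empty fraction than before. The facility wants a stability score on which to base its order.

First restore the negative masses and calculate U = unbinding/(binding + unbinding) in mirrored capsid windows for all four samples.

The reason follows from how events arise. An arrival registers positive mass and a departure registers negative mass. If a fraction p of arrivals leave, U = p/(1 + p), running from zero for sticking to 0.5 for reversible contact. Fleeting contacts apparently also generate small signals of either sign. Therefore:

Low-mass counts = real small species + contact background.

Buffer lacks capsids, so a blank cannot supply the second term. Neither can unheated controls, because heating makes VP1/VP2-containing capsids stick. VP3-only capsids keep leaving, so a score built on these counts penalizes them for weak adhesion.

If the spreads from 0 to 2 MDa and −2 to 0 MDa both track U, leave them unscored, without subtracting one from the other. Score fragments only when sedimentation velocity at 230 and 260 nm confirms slower species, and genome-sized peaks only when nuclease removes them.

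Finally, empty/(empty + full) rises whenever full capsids disappear preferentially. Scoring ejection therefore requires verified empty-free starting material or an internal standard.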